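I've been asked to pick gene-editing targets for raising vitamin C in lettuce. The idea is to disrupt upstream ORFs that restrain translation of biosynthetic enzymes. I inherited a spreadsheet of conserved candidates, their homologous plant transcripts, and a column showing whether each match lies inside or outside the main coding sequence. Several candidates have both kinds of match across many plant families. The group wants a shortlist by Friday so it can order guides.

My shortlist depends on which candidates I dismiss as enzyme fragments. Rejecting all widely fused ones could cost us a good target, since true regulators can be fused in around a quarter of homologues.

I'll calculate fused / (fused + separate) wherever I have ten or more transcripts, check that known plant regulators score below 0.3, and set aside candidates reaching it. That cutoff is only empirical, so those just below stay unresolved. I'll recommend testing their native and frameshifted leaders in reporters before we order guides against them.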